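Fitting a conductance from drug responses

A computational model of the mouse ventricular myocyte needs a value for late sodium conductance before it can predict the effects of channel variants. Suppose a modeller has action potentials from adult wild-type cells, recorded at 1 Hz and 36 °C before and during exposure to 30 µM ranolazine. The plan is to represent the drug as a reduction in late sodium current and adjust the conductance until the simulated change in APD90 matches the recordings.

Replace the fitting target with responses to a more selective blocker, such as 10 µM eleclazine. Ranolazine at 30 µM is expected to prolong mouse APD90 even though it inhibits late current. Negligible IKr does not make it selective, and its presumed additional targets are unidentified. A fit that assigns its whole effect to sodium channels may drive the conductance toward zero, spoiling every later prediction about variants. Eleclazine shortens wild-type APD90, which argues for a real basal contribution.

Measure fractional block at the concentration used for action potentials. Apply a one-second pulse from −120 to −20 mV every ten seconds, subtract the current persisting in sodium-free N-methyl-D-glucamine solution, and divide the 350–800 ms integral by capacitance. Block equals one minus the ratio of treated to baseline values.

Impose that block in the model. Fit both the percentage change, 100 × (APD90 after − APD90 before)/APD90 before, and the change in APD90 − APD25, checking drift against vehicle recordings. Because these drug effects rest on limited evidence, confirm them locally, and validate other pacing rates separately.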